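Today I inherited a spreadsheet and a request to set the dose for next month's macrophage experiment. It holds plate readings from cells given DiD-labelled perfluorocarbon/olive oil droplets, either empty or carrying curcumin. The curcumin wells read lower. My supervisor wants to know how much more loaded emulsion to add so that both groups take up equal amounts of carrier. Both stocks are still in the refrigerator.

Any dose adjustment assumes that I know the brightness of each stock. Curcumin can dim DiD inside shared droplets even though their spectra lie far apart, so I expect lower readings even with equal uptake. Scaling up from the raw signal could simply overdose the cells.

First I'll confirm that the stocks match in dye, oil, cosolvent and processing. Then I'll resuspend them and read cell-free triplicates at 644/665 nm and one gain, halving the concentration with water from neat to 1:16. Each level gives me R = (loaded − blank)/(empty − blank). Independent batches will tell me how far R wanders by chance.

If R falls clearly below 1, I'll convert each group's readings with its own stock's curve before considering a dose change. That estimate will be provisional, since the dimming may differ inside cells.

For next month I'd rather use DiR, which curcumin seems to leave essentially alone despite its resemblance to DiD. Support for that is slim, so it gets the same paired check before I remeasure uptake and recommend a dose.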